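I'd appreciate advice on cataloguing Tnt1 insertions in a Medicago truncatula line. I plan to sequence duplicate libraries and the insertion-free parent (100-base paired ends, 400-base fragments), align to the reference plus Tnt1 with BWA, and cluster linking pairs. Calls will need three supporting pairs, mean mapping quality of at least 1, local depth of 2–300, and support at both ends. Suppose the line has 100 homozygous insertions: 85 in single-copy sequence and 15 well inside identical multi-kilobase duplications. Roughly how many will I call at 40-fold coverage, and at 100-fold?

On coverage alone, you would expect all 100. At 40-fold, each homozygous junction should have dozens of linking pairs, comfortably above your minimum of three, and ordinary loci stay below the depth cap even at 100-fold.

What could undo that is placing the genomic mate. A 400-base fragment anchors it within a few hundred bases of the insertion. Well inside an identical multi-kilobase duplication, that read fits both copies equally well, so BWA picks one arbitrarily and assigns mapping quality 0. Its partner lies in Tnt1 and cannot break the tie. Those clusters will have a mean mapping quality of 0 and fail your filter. More sequencing only adds equally ambiguous pairs, and the duplicate library will miss the same sites.

That limit holds here, so expect about 85 calls at 40-fold and essentially the same 85 at 100-fold. The plateau will not mean the catalogue is complete. Keep zero-quality clusters absent from the parent as ambiguous candidates, and locate them with long reads that reach from Tnt1 into unique sequence.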